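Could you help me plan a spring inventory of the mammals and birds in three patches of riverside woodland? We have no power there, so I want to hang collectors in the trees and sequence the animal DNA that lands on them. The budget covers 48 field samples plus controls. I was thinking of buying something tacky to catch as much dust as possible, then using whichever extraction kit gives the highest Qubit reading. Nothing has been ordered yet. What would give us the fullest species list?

Order dry sterile cotton gauze and DNeasy Blood & Tissue, and treat them as a single choice. Trapped dust is useful only if its DNA extracts and amplifies cleanly. Expect roughly half as many taxa if you use paraffin gauze, and a similar or greater loss if you pair cotton with a less suitable kit. Avoid adhesive PCR plate seals, whose non-specific bands resist ordinary troubleshooting. Qubit readings will not choose the kit for you, because total DNA does not reliably track vertebrate richness.

In the field, allocate sixteen collectors to each patch, since a handful will miss much of the fauna. Wearing fresh gloves, fasten pieces about 7.5 cm square to decontaminated steel rings. Suspend them from branches where particles can both fall and blow onto them. Bring them in after two days, bag them individually, and keep them at −20°C. Carry unexposed gauze as a field blank.

At the bench, process each piece intact to minimise handling. Give it one hour of lysis and skip bead beating. Add 50 µL of elution buffer to the column, wait five minutes, spin, and elute again with another 50 µL.

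Amplify every extract with a general vertebrate primer pair and, separately, a mammal pair plus a human blocker. Each finds animals that the other overlooks. Try 40 cycles first, refine the conditions until you see clean bands of the expected size, and combine triplicates for sequencing.

For each patch, tally wild taxa per collector and draw an accumulation curve, keeping pets and livestock in their own table. A rising curve means that further collectors are worthwhile. Describe missing species as undetected.

This advice has had little testing across habitats. If your conditions are in doubt, first hang equal-sized candidate collectors side by side and randomise them among kits.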